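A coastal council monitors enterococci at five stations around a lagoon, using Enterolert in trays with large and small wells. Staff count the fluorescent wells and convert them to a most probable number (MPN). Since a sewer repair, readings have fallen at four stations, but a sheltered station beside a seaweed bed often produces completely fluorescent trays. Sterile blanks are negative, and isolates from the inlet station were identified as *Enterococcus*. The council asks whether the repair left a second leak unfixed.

**1. How can such readings arise?**

Wells fluoresce when an enzyme cleaves the indicator, and some bacteria besides enterococci have that activity. Either sewage or a resident population of these other organisms could repeatedly saturate the sheltered station's trays. The inlet isolates say nothing about that station, and neither blanks nor further dilution identifies the growth.

**2. What must staff do before judging the repair?**

They should retain every station's trays, randomly select fluorescent wells of both sizes from each, and test them by *Enterococcus*-specific PCR under suitable containment. When all n wells confirm, the one-sided 95% lower bound on the true-positive fraction is 0.05^(1/n). Five wells give 55%, and ten give 74%. The MPN can then be reported with the number tested.

**3. Suppose half the tested wells fail. Can staff halve the MPN?**

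No, because MPN is nonlinear and a full tray supplies only a lower bound. They must test the remaining positives and convert the confirmed large and small counts, or report the tray as unquantifiable. Failed wells alone do not show that the water is clean.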